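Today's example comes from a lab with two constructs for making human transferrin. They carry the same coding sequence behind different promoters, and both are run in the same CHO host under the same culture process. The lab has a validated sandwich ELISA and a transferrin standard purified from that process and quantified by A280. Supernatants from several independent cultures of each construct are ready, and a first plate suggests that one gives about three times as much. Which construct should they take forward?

Read both sets of supernatants against the one transferrin standard, on the same plate. That gives you the direct comparison you need.

You may remember that a shared standard can mislead when the samples contain different protein variants. Each antibody may bind both variants well, yet the detector may see them differently once they are captured, possibly because capture changes a distant site. Differences in glycosylation may also affect access. In those circumstances, you calibrate each variant against itself before believing a gap.

But look at what differs here. A promoter controls transcription and is no part of the protein. The coding sequence, host and process are the same, so both samples and the standard contain the same transferrin. There is no second variant to purify and no response factor to estimate.

So proceed in the ordinary way. First, dilute the standard in blank culture medium to cover the assay's working range, and include blanks and your usual control sample. Second, load two or three dilutions of each supernatant in duplicate, keeping the matrix consistent. Third, develop the plate, fit a four-parameter logistic curve to the standard, and confirm that the control meets its usual limits.

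Fourth, interpolate the wells that fall within the working range and multiply by their dilution factors. Check that duplicates and dilutions agree, and repeat any sample that falls off the curve. Fifth, average the valid values to get one titre for each culture. Your independent cultures are the replicates for this comparison, because duplicate wells only tell you about measurement precision.

Finally, calculate the ratio of the two constructs' titres with a confidence interval. If the roughly threefold advantage holds across cultures, accept it as a real difference in the amount of transferrin, and take the higher-yielding construct forward.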